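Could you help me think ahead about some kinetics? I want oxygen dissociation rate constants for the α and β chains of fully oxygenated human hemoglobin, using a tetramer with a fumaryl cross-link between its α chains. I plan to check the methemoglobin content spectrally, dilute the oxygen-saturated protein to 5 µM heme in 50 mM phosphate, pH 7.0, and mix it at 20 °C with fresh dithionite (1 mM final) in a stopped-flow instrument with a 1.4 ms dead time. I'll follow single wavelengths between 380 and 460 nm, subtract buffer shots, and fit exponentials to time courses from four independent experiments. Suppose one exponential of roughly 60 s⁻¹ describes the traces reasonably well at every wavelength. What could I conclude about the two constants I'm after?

The obvious reading is that the α and β chains both release oxygen at about 60 s⁻¹. Your instrument would capture that well: the half-time is about 12 ms, so only about 8% of the amplitude is lost in the dead time.

That reading requires each heme to keep the same dissociation rate as its neighbors empty. Dithionite, however, takes the tetramer all the way to deoxyhemoglobin, and the α–α fumaryl cross-link prevents splitting into dimers while leaving substantial cooperativity. After the first one or two oxygens leave, the protein shifts from the R state toward the T state, which releases the rest much faster. The early steps then limit the loss of all four oxygens, giving a nearly exponential trace that can be several times faster than dissociation from an individual R-state heme. The chains also have very similar spectra, so agreement across wavelengths is weak evidence that their rates match.

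To keep the tetramer fully liganded, measure oxygen replacement by mixing with dithionite in CO-saturated buffer. CO then fills each vacated site quickly and holds the protein in the R state. Test for two phases of roughly equal amplitude, bearing in mind that similar rates are hard to resolve and that assigning them needs independent evidence, such as chain-specific hybrids.

Your 60 s⁻¹ would therefore be an apparent rate of overall deoxygenation. It would give neither constant, nor show that the two are equal.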